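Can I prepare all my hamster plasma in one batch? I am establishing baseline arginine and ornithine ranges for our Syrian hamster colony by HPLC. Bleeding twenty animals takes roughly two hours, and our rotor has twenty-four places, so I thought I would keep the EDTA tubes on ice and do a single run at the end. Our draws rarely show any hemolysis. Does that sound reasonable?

Spin each tube as soon as it is drawn, then quick-freeze the plasma and keep it at −80°C. Even cleanly drawn mouse blood can yield less than 20 µM arginine and more than 150 µM ornithine after two hours on ice, probably because arginase keeps working. Your ranges could end up reflecting the wait.

The mouse evidence is limited, and hamsters may differ. Before batching, divide blood from several animals and compare immediate separation with your longest hold. Batch only if the change is too small to matter for your ranges.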